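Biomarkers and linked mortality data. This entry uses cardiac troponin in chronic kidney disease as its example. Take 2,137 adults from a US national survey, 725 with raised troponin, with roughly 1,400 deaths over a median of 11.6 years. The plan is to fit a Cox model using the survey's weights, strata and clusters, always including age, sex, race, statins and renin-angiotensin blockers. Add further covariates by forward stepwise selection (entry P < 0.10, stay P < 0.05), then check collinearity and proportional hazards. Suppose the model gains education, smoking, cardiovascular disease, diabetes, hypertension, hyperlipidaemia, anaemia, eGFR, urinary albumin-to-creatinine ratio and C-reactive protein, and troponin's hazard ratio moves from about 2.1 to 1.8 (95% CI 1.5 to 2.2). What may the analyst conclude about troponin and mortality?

First we ask whether information runs out. About 1,400 deaths against roughly twenty coefficients gives seventy events each. Even if the survey design halves that, we have plenty. Stepwise selection makes intervals somewhat optimistic, but these covariates are conventional predictors. The log hazard ratio is about 0.59, with a standard error near 0.10, so that error would have to triple before the interval reached the null. Selection is very unlikely to do that.

Next we size up residual confounding. Ten added covariates, including kidney function and cardiovascular disease, took the log hazard ratio from 0.74 to 0.59, a fall of about a fifth. Erasing the remainder would take roughly four times that shift. Imperfectly measured kidney function could explain some, but probably not all. Silent heart disease may explain more, but that is what troponin is meant to reveal.

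Provided the planned diagnostics are satisfactory, we can conclude that raised troponin is associated with about 80% higher mortality hazard (95% CI 50% to 120%), independently of the included covariates, in the US kidney disease population sampled. That supports troponin as a prognostic marker, without showing that it causes death or that testing improves outcomes.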